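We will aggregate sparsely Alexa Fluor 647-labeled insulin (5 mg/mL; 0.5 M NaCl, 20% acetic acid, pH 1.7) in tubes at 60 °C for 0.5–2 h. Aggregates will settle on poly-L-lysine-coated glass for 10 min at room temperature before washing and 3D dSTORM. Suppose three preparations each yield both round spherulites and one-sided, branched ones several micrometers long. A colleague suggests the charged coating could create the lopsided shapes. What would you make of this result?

Insulin spherulites form when amyloid fibrils grow outward from a core, elongating and branching as they recruit protein from solution. In acid, this process depends strongly on temperature and is far faster at 60 °C than at room temperature. The resulting fibrils are stiff and held together by extensive hydrogen bonding. Poly-L-lysine provides a thin adhesive layer on which the finished particles are caught, and dSTORM maps the sparse labels within them.

For the coating to create the lopsided forms, it would have to either direct micrometers of new growth or pull existing round spherulites into branched ones. Neither fits this protocol. The aggregates grow for 30 to 120 minutes in hot solution without any coating present, then meet it for only 10 minutes at room temperature before the free insulin is washed away. Any growth in that interval should be very small compared with the structures being imaged.

Electrostatic reshaping is no more plausible. In 0.5 M salt, charge interactions are screened over roughly half a nanometer, thousands of times less than the length of these aggregates. Insulin and poly-L-lysine are also both positively charged at pH 1.7, so there is no strong charge attraction to pull the particles apart. Contact with the glass could flatten the underside slightly or determine which way a particle lies, but it would not rearrange fibrils into a one-sided, branching structure several micrometers long.

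I would therefore read the result as showing that both round and anisotropic, branched spherulites form in the tubes. Finding both in all three preparations makes this a reproducible feature of insulin aggregation under these conditions, consistent with growth proceeding evenly around some cores and in preferred directions from others. The colleague's suggestion does not call for a change in the mounting method.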